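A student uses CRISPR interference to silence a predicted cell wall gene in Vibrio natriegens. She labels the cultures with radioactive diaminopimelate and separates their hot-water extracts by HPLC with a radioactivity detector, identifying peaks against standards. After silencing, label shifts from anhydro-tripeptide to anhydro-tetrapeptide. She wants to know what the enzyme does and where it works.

1. Does this establish a cytoplasmic L,D-carboxypeptidase?

No. The fragments come from the wall, so depleting a periplasmic L,D-transpeptidase that makes wall tripeptides can shift them similarly.

2. What else should she measure?

She should measure UDP-MurNAc-tetrapeptide and profile digested sacculi. Precursor accumulation favors a carboxypeptidase, whereas fewer wall tripeptides and 3-3 cross-links favor a transpeptidase.

3. How can she cross-check these patterns, which come from one species?

She should repeat the silencing comparison without the importer AmpG, sampling cells and medium. A persisting fragment difference suggests action before import.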